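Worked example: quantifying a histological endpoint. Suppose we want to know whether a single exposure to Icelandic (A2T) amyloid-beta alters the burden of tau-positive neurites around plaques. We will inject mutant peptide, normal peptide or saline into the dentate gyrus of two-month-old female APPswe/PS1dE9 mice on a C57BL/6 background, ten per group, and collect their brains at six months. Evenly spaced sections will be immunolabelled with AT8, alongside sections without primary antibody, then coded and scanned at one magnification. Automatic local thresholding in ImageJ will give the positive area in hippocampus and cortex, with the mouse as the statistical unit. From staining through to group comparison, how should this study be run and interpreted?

I want to know what, besides neuritic phospho-tau, could make the stained area differ between groups. AT8 is a mouse antibody, so an anti-mouse secondary can detect endogenous IgG, and that background might not cancel if the peptides provoke different inflammation. It would have to be appreciable beside a fairly sparse signal. However, all groups undergo surgery, four months have passed, and the sections without primary would reveal exactly this problem, provided I include them from every group.

Next I consider local thresholding, which adapts to each neighbourhood and can promote noise in empty tissue. To create a treatment effect, it would need background or texture to differ systematically by group. With balanced staining batches and identical settings that is unlikely, and the control sections will show whether the noise floor is small enough.

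Finally, positive area reflects both how many plaques there are and how affected each one is. A change in plaque load could therefore change the result, but that would still be a real change in neuritic burden. It only limits what I can say about mechanism.

I would run the study as planned. I would perfuse and fix all brains alike, avoiding prolonged anaesthesia and cooling, which raise tau phosphorylation, then stain mixed-group batches with mouse-on-mouse blocking. On coded scans, I would fix the threshold method, radius and minimum object size, check that the masks follow neuritic clusters, and exclude folds and needle tracks by a common rule. For each mouse and region, I would divide summed positive area by summed sampled area, then compare the three groups by ANOVA or a rank-based equivalent. A2T below both saline and normal peptide would indicate reduced burden, whereas A2T below normal peptide alone could mean that the normal peptide worsens it. To claim less pathology per plaque, I would add an amyloid counterstain.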